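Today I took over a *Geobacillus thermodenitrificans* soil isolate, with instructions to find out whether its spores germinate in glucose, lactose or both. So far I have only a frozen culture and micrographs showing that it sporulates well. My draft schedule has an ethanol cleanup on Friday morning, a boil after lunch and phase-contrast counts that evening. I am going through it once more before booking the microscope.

For spores of this genus, an ethanol cleanup is itself an activation, and standard heating afterward nearly wipes out germination in sugar. A crop that would have responded almost completely can end up at 5% or lower. Extra rinses will not save it. My Friday schedule would probably tell me that neither sugar works, whatever the truth.

So I am crossing out the boil. My routine will be an hour in 50% ethanol at 25 °C and four washes in water. Should heat suit this isolate better, I will drop the ethanol entirely, wash in water, give 100 °C for 30 minutes and move the tubes to ice. I cannot omit both, because merely washed spores stay unresponsive. Any borrowed stock needs its cleanup history checked too.

Working backward, I must start three independent crops on Monday to allow four days at 55 °C. I will verify the incubator, as five degrees either way can spoil the response. So can harvesting by Wednesday, while leaving them until next Monday puts the lactose answer at risk.

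What is known comes from one laboratory and few strains, so I will check mine. Each crop gets quartered into untreated, ethanol-only, heat-only and ethanol-then-heat tubes. These are incubated at 55 °C in buffer with or without 100 mM glucose, the likelier trigger, with lactose tubes alongside.

I will read 100–150 spores per sample at zero and four hours, including grey with dark as germinated. For fraction p among n spores, my standard error is √[p(1−p)/n]. Readings under about 5% get entered as below quantification, and I will not book a full time course until something responds.

If a tube stays bright, I will test its viability on rich agar. Neither sugar gets written off until I have looked at both single treatments.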